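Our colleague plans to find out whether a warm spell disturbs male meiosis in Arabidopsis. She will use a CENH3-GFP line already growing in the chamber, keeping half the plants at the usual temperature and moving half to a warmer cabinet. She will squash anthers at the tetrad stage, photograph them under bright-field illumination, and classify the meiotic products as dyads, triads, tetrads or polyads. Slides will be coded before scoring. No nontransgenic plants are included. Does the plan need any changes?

Nontransgenic plants matter when green foci are being scored. Arabidopsis meiocytes, tetrad spores and young microspores typically have a green dot of their own, which can pass for GFP until it disappears at the mid-uninucleate stage. Because labs differ in what they see, anyone scoring such foci should check control and reporter plants at matched settings.

Here, however, she is counting spore outlines in bright field. No fluorescence is recorded, so the dot cannot change a classification. The untreated plants supply the comparison she needs, and she should proceed as planned.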